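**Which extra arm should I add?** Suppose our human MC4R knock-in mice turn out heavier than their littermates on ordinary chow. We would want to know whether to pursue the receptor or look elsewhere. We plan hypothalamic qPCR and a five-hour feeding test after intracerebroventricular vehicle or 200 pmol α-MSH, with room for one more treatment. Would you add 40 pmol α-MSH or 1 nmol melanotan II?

**Best answer:** With the second option, every challenge in your design would push the system to its limit. A response that has run out of room stops reporting how much activity lies behind it, so a badly weakened component can deliver the whole effect.

People who mutate bacterial sensor kinases meet this problem. A variant with sharply reduced enzyme activity can still control a reporter gene fully, and an important residue gets written off as dispensable.

Food intake is your reporter, and MC4R signalling is the activity behind it. Two agonists giving normal suppression would feel like independent confirmation, although both tests share a blind spot. Add normal mRNA, and you might abandon the receptor when it really is responsible.

Choose 40 pmol. A humanized MC4R can fail at that amount of α-MSH while matching wild type at 200 pmol, and at 1 nmol melanotan II. Give 2 µL of 20 or 100 pmol/µL two hours before darkness, normalize intake to each mouse's baseline, and test the genotype-by-dose interaction. The evidence for these exact amounts is limited, so raise the lower dose if wild-type littermates ignore it, and reduce it if everyone responds maximally. A deficit confined to the lower dose indicates reduced sensitivity and is your reason to pursue the receptor.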